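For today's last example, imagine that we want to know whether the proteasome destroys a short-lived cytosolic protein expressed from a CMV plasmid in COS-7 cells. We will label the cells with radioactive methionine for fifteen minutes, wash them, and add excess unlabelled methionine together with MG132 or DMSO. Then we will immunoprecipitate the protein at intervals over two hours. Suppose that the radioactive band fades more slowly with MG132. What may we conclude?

Some of you will remember that MG132 can interfere with the supply of a protein. Keep chicken LMH cells in 50 µM for twenty-four hours, and their CMV-driven serum amyloid A loses mRNA, while the protein drops in both cells and medium. An ordinary western adds together old and newly made molecules, so once the message falls, its bands no longer tell you about degradation.

Now look at when our drug goes in. We add it after the pulse. Every molecule that we can see was made before the cells met MG132, and whatever they make afterwards is essentially unlabelled. Even if the transcript declined during those two hours, that would not subtract from the radioactive protein already there. So we analyse this experiment in the standard way.

First, harvest a sample at the end of the pulse to define time zero, and take matched dishes from each arm at, say, thirty, sixty and one hundred and twenty minutes.

Second, immunoprecipitate from equal fractions of each dish with antibody in excess, so that recovery is comparable throughout.

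Third, run the gel, measure each band on a phosphorimager within its linear range, and subtract the background.

Fourth, divide each signal by the time-zero signal. That gives you the fraction of labelled protein remaining.

Fifth, plot the natural logarithm of that fraction against time. For first-order decay, the slope is minus k, and the half-life is 0.693 divided by k. A protein with a thirty-minute half-life, for instance, would have a quarter of its label left after an hour.

Finally, compare the slopes of the two arms across independent repeats. You don't need a transcript measurement to interpret them. Slower fading means that the existing protein is lasting longer, so we report that MG132 slows its turnover, in support of degradation by the proteasome.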